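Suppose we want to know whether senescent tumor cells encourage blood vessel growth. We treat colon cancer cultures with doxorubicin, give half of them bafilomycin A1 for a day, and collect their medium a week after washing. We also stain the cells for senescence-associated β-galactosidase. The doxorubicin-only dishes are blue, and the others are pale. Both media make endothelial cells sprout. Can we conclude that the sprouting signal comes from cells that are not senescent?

We cannot, because both sets may be full of senescent cells. That stain needs a lysosomal enzyme, and bafilomycin can leave it nearly blank a week after removal. So take blue out of your definition. Count cells that are enlarged, p21-positive and unlabeled after 24 hours in EdU. Also measure the fraction with DNA content above 4C. Multiply each fraction by cells per dish, and only then compare with sprouting. The evidence comes mostly from one cell line, so check that your imaging score tracks the stain in the doxorubicin-only dishes.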